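With only a few dozen neurons in view, calcium imaging can underestimate how strongly activity propagates. Slow frames and a small fixed sample together lower the estimate, so animals with fewer recorded cells can seem to have different dynamics.

Ion-conductance microscopy measures height with a hovering pipette whose gap depends on charge. A weakly charged layer on a strongly charged support therefore looks too thick. In both methods, an incidental quantity enters the answer.

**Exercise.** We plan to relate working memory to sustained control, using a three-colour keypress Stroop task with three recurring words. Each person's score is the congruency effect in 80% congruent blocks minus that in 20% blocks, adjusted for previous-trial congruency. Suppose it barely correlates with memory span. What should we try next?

**Solution.** The score spans conditions that differ in several ways, and whoever is most sensitive to an incidental difference will score highly. Like cell count or charge, the rate of repeated word-response pairings varies across the comparison. People who gain most from repeats would look like strong controllers, possibly hiding a real correlation.

Test this before recruiting more people, since published results are mixed. A word retrieves its most recent response even several trials later, which escapes previous-trial adjustment and can generate the whole effect. Before exclusions, code whether that response matches the current one (±0.5), within person and block. Add this predictor, letting its slope vary by person. If the interaction vanishes, retrieval suffices, and testing control calls for words that are equally often congruent in both blocks.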